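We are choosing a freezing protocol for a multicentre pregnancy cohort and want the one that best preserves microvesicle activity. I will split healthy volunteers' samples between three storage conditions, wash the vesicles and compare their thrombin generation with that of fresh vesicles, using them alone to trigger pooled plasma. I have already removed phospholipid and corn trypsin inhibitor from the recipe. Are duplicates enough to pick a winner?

They may be, once you block tissue factor pathway inhibitor (TFPI) in the pool. Otherwise it damps these weak triggers, and scattered, unfinished curves with inflated peaks could choose your winner for you.

Keep your omissions, and add inhibitory anti-human TFPI antibodies to sample, blank and calibrator plasma for 15 minutes at 37°C. Try 100 µg/mL, then titrate. Use low-contact-activation citrate tubes for the pool to prevent background thrombin generation. Tubes are the less proven part, so check that treated blanks remain flat for 90 minutes and your weakest curves finish.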